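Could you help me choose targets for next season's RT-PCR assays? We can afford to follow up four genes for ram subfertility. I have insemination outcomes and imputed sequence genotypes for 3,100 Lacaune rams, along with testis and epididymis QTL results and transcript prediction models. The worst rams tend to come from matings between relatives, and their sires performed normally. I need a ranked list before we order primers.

Your ranking will depend most on how the GWAS codes genotypes. Those pedigrees suggest recessive loci, and at an allele frequency of 0.2, additive coding keeps only about a third of a fully recessive chi-square signal. Your best targets might never reach the list.

1. Run mixed models with genomic relationships under 0/1/2, 1/0/0 and 0/0/1 coding, requiring minor allele and tested homozygote frequencies above 0.5%.
2. Take each variant's better recessive result, flipping the sign for 1/0/0.
3. Wherever recessive peaks beat additive ones, feed the unthresholded recessive statistics to both S-PrediXcan and coloc.abf. Keep your dosage-based expression and splicing models, since a transcript can change with each allele copy while fertility suffers only with two. Use additive statistics where they fit better.
4. Shortlist Bonferroni-significant genes with PP.H4 above 0.8 in either tissue, favoring those whose best colocalized variant removes the peak on conditioning.

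The gene P values are approximate and their calibration is untested, so inspect inflation away from peaks before ordering. For splicing candidates, design primers across the affected junctions and assay all three genotypes.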